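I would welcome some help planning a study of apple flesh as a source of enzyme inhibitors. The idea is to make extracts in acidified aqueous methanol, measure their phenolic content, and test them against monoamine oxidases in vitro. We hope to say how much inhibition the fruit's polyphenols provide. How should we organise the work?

Your solvent does not guarantee a protein-free extract. With Annurca flesh, acidified methanol carries over thaumatin-like protein, in a fraction active against monoamine oxidase A at low micromolar levels. Testing only crude material could therefore overcredit polyphenols, and other cultivars deserve checking.

Begin with a Coomassie gel that includes a protein standard of known amount. An empty sample lane makes substantial carry-over unlikely. Wherever a band shows, remove the protein by gel filtration and compare that batch before and after, taking phenolic recovery into account. Assign the surviving inhibition to the polyphenol-containing fractions.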